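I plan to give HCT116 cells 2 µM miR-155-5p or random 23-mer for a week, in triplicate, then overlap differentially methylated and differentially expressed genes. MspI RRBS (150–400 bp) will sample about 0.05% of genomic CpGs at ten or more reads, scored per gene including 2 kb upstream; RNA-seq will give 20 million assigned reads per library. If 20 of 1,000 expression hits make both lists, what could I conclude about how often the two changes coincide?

A gene can make both lists only if its methylation was measured, so coverage sets the denominator. The human genome has roughly 28 million CpGs, and 0.05% is about 14,000. These will be clustered, because MspI fragments are CpG-rich and each read covers several neighbouring sites. At roughly five to ten CpGs per covered fragment, you would have around 1,400 to 2,800 loci, some outside genes and some sharing a gene. Your RNA-seq, meanwhile, will assess well over 10,000 genes.

Most of the 1,000 expression hits will therefore have no usable methylation data. Dividing 20 by 1,000 counts all those untested genes as unchanged. If, for illustration, only 100 were covered, the overlap would be 20% among those tested. Even a covered gene may be represented by one short fragment that misses the region that changed, and the sampling favours CpG islands, so that percentage would not transfer reliably to the rest.

Restrict the comparison to genes adequately measured by both assays in both groups, and test whether methylation changes are more frequent among expression hits than among other genes with similar coverage. For a broader estimate, use much deeper RRBS or a methylation array.

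You could conclude that 20 genes showed both changes, but not that the changes coincide in only 2% of responding genes, or even that they coincide rarely.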